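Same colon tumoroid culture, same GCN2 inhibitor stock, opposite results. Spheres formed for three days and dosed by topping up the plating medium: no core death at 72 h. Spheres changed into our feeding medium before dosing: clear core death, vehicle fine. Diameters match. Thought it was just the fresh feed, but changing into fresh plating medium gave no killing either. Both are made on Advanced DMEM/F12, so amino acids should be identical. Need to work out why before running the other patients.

I'd suspect Y-27632, assuming it is in your plating medium and not your feed. It can abolish the core death caused by GCN2 inhibition, perhaps by suppressing apoptosis or loosening packing so that cores are better fed. It would also explain why fresh plating medium protects. This may not hold for every culture or inhibitor, so test it directly.

Next is a difference in growth factors, since extra EGF or other mitogens in the feed would raise amino acid demand. Also compare the recipes for glutamine or GlutaMAX, which Advanced DMEM/F12 lacks, so the amino acids may not be identical. Extra N-acetylcysteine in the plating medium could supply cysteine, and extra serum or BSA could bind the drug.

Form one batch for three days, wash twice, and change into plating medium with and without 10 µM Y-27632, and feeding medium with and without it. Run vehicle and inhibitor in each, with at least six spheres per group, and image with propidium iodide at 72 hours, scoring core and rim separately. If protection follows Y-27632, you have your answer. Otherwise, swap the remaining differences individually. Blot ATF4 at 6 to 24 hours too, including starved wells with and without drug, since whole-sphere lysates can hide core stress. Persistence under drug suggests poor inhibition or another kinase. Don't use glutamine starvation as a positive control for killing, because GCN2 inhibition may either kill or protect those cells.

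For the other patients, standardise on a washout into feeding medium without Y-27632, checking that each tolerates withdrawal, with this culture as the positive control. Record compactness as well as diameter, because loose spheres could look falsely resistant. Check TP53 status too, as mutant tumours may stay negative after washout.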